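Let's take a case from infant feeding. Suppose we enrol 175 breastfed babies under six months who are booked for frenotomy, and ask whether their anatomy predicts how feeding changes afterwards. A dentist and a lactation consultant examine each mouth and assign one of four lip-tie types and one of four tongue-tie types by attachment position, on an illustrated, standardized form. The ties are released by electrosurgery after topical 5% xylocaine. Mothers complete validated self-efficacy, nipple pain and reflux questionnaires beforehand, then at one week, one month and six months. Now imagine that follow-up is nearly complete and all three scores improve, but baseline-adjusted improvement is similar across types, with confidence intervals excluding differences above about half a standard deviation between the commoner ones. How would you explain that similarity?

Our types record where a frenulum attaches. They do not directly measure how elastic it is, how well the tongue lifts or how much milk a baby transfers. We have also selected babies already booked for treatment, so those of every type may have similar difficulty feeding, and all have their ties released.

We might wonder whether subjective grading has blurred a real difference, since misclassification pulls group averages together. To hide a strong relationship, though, it would have to mix babies with substantially different anatomy. With two examiners and an illustrated form, we would expect most disagreements to concern neighbouring types, especially borderline attachments that are much alike anyway. That could soften a modest gradient, but is unlikely to flatten a large one. These are also the grades a clinic would actually use to make a prediction.

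We therefore take the similarity largely at face value: attachment type, as clinically graded, tells us little about how much feeding will improve in babies selected for frenotomy. Nearly complete follow-up and our confidence intervals let us exclude differences above about half a standard deviation between the commoner assigned types, although we know less about the rare ones. The shared improvement could reflect release, maturation, feeding support and regression to the mean, which we cannot separate when everyone is treated. We would give families much the same expectations whichever common type their baby has.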